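Dear student,

At pH 8, most of the organic molecules that carry metals in river water are charged. They run straight through the cartridge meant to trap them, taking their metals along, and the chemist is left analysing the minority that stuck.

Bacteria engineered to make a fluorinated sugar phosphate can mislead in a related way. Most of the product ends up in the broth, perhaps through leaky membranes, so anyone testing only the cells finds almost none. The mechanisms differ, but each time the saved portion is a poor witness for the whole.

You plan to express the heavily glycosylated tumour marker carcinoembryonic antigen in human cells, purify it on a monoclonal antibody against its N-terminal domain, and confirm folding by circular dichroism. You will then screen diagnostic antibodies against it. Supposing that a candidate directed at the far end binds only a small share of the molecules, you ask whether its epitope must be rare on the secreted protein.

You too would be judging everything from a retained fraction. Your column is the cartridge, and its flow-through is the untested broth. If the molecules that your candidate prefers are captured poorly, you could reject a good antibody.

Distance from the capture site doesn't guarantee independence, and neither does correct folding. With one HIV-1 Env trimer, purification by the apex antibody PGT145 lowers binding at the separate CD4 and V3-glycan sites, probably by selecting glycan variants, although the protein looks native. For your antigen this is only a suspicion, with no known direction.

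Before concluding anything, measure how much antigen escapes capture. Split one harvest between your column and a less selective method, follow both with identical size exclusion, and compare Fab binding per molecule for each domain. If they differ, examine the glycans site by site and screen against the less selected preparation.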